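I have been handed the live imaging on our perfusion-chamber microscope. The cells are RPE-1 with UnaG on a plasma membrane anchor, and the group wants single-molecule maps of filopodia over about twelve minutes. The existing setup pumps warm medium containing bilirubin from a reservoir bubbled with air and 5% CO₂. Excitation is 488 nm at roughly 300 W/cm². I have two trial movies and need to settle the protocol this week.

The bubbled reservoir is what catches my eye. It keeps delivering oxygen to a fluorophore whose flashes are ended by photo-oxidation. I can see why someone chose it, since it looks good for both breathing and blinking. But aerated UnaG shuts off around five times as fast, so I would lose photons and miss weak events, and twelve minutes of this light could stop the cells moving. With a scavenger plus bilirubin, I should get continued blinking and better-protected cells. Fewer reactive oxygen species is the likely reason, although each ingredient's role is unsettled.

So the bubbling goes. I will fill a generous, capped reservoir with phenol-red-free, high-glucose DMEM, 2% w/v glucose and 75 mM HEPES at pH 8. I need that much buffer because the oxidase makes acid. At the last moment I will mix in glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3 µM, going up to 1 µM if events are sparse. Thiols, ascorbate and the ultraviolet laser can all stay out. Silicone tubing lets oxygen through, so I should check ours.

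What density will I get? The on-rate is about 0.12 × 0.3 = 0.036 per second, and the off-rate about 0.02 × 300 = 6 per second. Dividing the on-rate by their sum leaves 0.6% glowing. If that is crowded, I cut bilirubin first.

I will try frames just over 150 ms, hoping for around 1,200 photons per event. Quick filopodia may force shorter frames with worse precision, and high-density analysis for one-second images. A drop to about half the initial count, followed by a plateau, is normal. Then I flush with growth medium.

I still need two checks, because the survival evidence is from a single line under epi-illumination. I will measure photon counts with and without scavenger in this chamber. I will also track irradiated cells and dark neighbours for several hours, looking at organelle traffic as well as outline and viability dye. Any oxygen-dependent question may need another approach.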